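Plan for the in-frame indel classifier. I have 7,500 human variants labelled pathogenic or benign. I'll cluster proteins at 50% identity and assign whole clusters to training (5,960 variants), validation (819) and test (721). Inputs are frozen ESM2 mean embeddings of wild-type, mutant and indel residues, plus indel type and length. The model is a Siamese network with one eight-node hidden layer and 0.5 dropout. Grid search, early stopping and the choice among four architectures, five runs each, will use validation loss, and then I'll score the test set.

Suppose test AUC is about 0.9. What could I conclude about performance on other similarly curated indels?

Let's imagine that we score 0.9 and then do much worse on the next batch of similarly curated indels. What could have slipped through?

We might first suspect all the tuning. Grid search, early stopping and choosing among four architectures can flatter performance on 819 validation variants. However, those decisions never see the test set, so the optimism stays in the validation score. The frozen embeddings don't bring in our labels either, because ESM2 was pretrained on sequences alone.

Next we look at relatives across the split. Proteins below 50% identity can share a fold, and ESM2 can recognise that, so the model might learn that certain families tend to carry pathogenic labels. A split by cluster wouldn't reveal this. To mislead us, though, that shortcut would have to be much more useful in the test set than in the next batch. Similarly curated human indels will also fall in related families, often in the very proteins we trained on. This could matter for claims about unfamiliar folds or mechanism, but it is unlikely to inflate the estimate we want.

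Finally, we could have drawn a lucky test set. With 721 variants and reasonably balanced classes, the 95% interval would be roughly 0.02 to 0.03 either side, and somewhat wider because variants within a cluster are correlated. A few dominant clusters could widen it further, which resampling whole clusters would show. Luck is unlikely to turn a mediocre classifier into one scoring 0.9.

So we can reasonably expect an AUC near 0.9 on other similarly curated indels, including those in proteins without close training homologues. That means a randomly chosen pathogenic variant outranks a randomly chosen benign one about nine times in ten. The plan supports that conclusion as it stands.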